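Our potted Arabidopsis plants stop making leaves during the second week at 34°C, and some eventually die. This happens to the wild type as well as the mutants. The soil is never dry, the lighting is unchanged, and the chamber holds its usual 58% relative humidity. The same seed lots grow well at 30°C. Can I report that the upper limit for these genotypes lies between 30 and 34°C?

The 58% humidity is what stands out. Above about 32°C, prolonged growth in pots needs at least 80%, probably because drier air removes water faster than even well-watered roots deliver it. With humid air, wild type can grow vegetatively at about 36°C, so you have not yet established a limit. Repeat 34°C at both 58% and 80% or higher, verifying conditions at plant height and counting new leaves. The threshold is approximate, and this checks it in your chamber. If growth recovers, test hotter humid conditions and report each limit with its humidity.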